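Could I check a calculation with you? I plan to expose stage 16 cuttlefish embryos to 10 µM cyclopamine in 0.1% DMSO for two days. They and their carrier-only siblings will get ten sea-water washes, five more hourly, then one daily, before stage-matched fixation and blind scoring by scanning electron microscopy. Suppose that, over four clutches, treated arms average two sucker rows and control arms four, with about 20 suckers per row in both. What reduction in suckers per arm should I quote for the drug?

Let's start with what we are counting. Scanning electron microscopy shows surface shape, so we score visible sucker buds. Four rows of about 20 give about 80 per control arm, and two rows of about 20 give about 40 per treated arm.

Could we get that picture if the drug did nothing? We might suspect the DMSO or all that washing, since embryos can be sensitive to handling. But the siblings get the same solvent and washes and still make four rows, the normal cuttlefish arrangement. Handling would have to remove half the suckers in one group while sparing the other, which is implausible. With an inactive drug, we would expect about 80 in both.

Could the missing suckers be present but rearranged or hidden? If the same 80 had merely lined up in two rows, we would count about 40 per row, and we count 20. Curling or drying can conceal some buds, but would have to hide two whole rows consistently, and only in treated arms, across four clutches. That is unlikely with the oral surface in view. Younger arms also have fewer rows, but stage matching makes general delay a poor explanation.

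So we can quote a reduction of about 50%, or roughly 40 fewer suckers per arm, from about 80 to about 40, relative to carrier controls at the stage scored. The reduction comes from having half as many rows, with the number per row unchanged.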